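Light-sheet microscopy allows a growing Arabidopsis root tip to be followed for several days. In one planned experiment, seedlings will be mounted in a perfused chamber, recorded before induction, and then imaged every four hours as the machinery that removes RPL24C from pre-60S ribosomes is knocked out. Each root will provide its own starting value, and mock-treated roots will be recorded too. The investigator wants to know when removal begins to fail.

Most people would film RPL24C-YFP and wait for the cytosol to brighten, following the precedent of yeast and human cells. In Arabidopsis meristems, however, that fusion begins with a cytosol roughly as bright as the nucleolus, and blocked release lowers the cytosolic signal. In a movie, the decline could easily be dismissed as bleaching. Frequent sampling does not help, since every frame still combines free and ribosome-bound protein.

Film YFP-NOG1-1 instead. It is normally nucleolar and, by inference from yeast, leaves exported particles only after RPL24C, so retention appears against a dark cytosol. Verify that darkness in the first frames and hold acquisition settings constant through at least day three. At each time, subtract background from mean cytosolic intensity, then subtract the root's corrected starting value. Record when the gain persistently exceeds the range in mock-treated roots. No established cutoff exists, and this time marks only the first detectable accumulation.

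Because other maturation faults could produce a similar movie, confirm by mass spectrometry that cytosolic 60S fractions from induced callus are enriched in RPL24C, NOG1-1 and BUD20.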